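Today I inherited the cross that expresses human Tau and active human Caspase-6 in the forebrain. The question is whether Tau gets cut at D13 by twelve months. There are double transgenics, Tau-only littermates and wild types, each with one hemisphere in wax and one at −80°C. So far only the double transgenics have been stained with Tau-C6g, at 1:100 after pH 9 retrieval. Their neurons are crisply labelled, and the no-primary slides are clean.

I cannot answer from those slides. Under these conditions Tau-C6g also labels wild-type brain, although mouse Tau lacks the epitope, so an unknown target might explain everything I see. Leaving out the primary only checks the detection reagents. I need a denaturing western, where I can see size and compare against known cleaved Tau.

First, I will homogenize frozen tissue from all three genotypes in RIPA with protease and phosphatase inhibitors.

Next comes the standard. I will give about 200 ng of recombinant human Tau 330 ng of active Caspase-6 at 37°C, for one hour and for four, and set aside undigested protein.

I also need to know whether the antibody sees cleaved Tau from brain. Heating Tau-only lysate at 95°C for five minutes and spinning will remove endogenous caspases while Tau stays soluble. I will acetone-precipitate the supernatant, redissolve it in caspase buffer and digest 100 µg like the standard.

These controls go on SDS-PAGE beside about 20 µg of each lysate. After transfer, Tau-C6g goes on overnight at 4°C, diluted so that it sees digested but not intact recombinant Tau. A light-chain-specific secondary will keep mouse heavy chains from confusing the Tau region.

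Sister blots get total Tau and Tau12, which spans residues 9–18. If the digests lose Tau12 signal but keep total Tau, that supports N-terminal cutting.

I will call a mouse positive for a Tau-sized band that neither wild-type brain nor undigested recombinant Tau shows. To credit Caspase-6, I also need more of it than in Tau-only littermates.

If there is no band, I will write "inconclusive", all the more so if my brain digest is blank. Tau-C6g can recognize the standard yet miss cleaved brain Tau. Masking by modifications is only a guess, the evidence overall is thin, and detection of cleavage in vivo is unproven.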